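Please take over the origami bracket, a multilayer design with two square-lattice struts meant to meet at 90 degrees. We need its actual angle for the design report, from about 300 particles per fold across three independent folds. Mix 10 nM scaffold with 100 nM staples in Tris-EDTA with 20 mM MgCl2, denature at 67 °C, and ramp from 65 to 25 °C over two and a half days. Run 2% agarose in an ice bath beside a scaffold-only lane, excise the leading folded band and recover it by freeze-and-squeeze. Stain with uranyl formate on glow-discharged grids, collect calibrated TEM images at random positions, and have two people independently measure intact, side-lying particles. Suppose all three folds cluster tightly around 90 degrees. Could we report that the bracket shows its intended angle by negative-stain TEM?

What matters most is whether the angle on the grid fairly represents the folded bracket. Adsorption, staining and drying can flatten or bend DNA origami. Multilayer struts are stiff, however, and a bracket lying on its side presents both arms roughly in the image plane, which is the view you need. A floppy joint would usually give a broad distribution, and there is little reason for drying to pull a wrongly angled one to precisely 90 degrees in three separate folds.

Square-lattice bundles can carry a global twist unless the design corrects for it. That could lift one arm slightly or rotate its cross-section, and a projection would not fully reveal it. This limits what you can say about the three-dimensional shape, but modest tilt changes the projected angle only slightly, and your claim names the method.

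Selection is another possible source of bias, since you take the leading band and then measure only intact, side-lying particles. Those choices would matter for a claim about folding yield. For the geometry of the folded monomer they are appropriate, because aggregates, broken particles and end-on views have no comparable angle. Random fields and two independent measurers reduce the chance of favouring attractive right angles, and neither inclusion criterion depends on the angle itself.

The preparation also looks suitable. A tenfold staple excess, 20 mM magnesium and a slow ramp are reasonable for a multilayer object, while the ice bath limits heating in the gel. Magnesium loss or rough extraction could damage particles, but that should appear as frayed struts or scattered angles, which your supposed result argues against.

I would go ahead as planned. If all three folds cluster tightly around 90 degrees, you can report that the bracket shows its intended angle by negative-stain TEM, giving the measured mean and spread for intact, side-lying particles. I am confident in that wording, and the remaining risk of a somewhat different angle in solution does not undermine it.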